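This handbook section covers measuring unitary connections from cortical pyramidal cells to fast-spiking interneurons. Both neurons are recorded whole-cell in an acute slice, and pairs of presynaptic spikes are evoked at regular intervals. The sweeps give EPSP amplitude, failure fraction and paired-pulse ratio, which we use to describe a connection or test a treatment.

1. Log each break-in separately. Presynaptic dialysis can apparently raise release even without chelator. In rat layer 5A, expect EPSPs to nearly double over 20–30 minutes, enough to hide inhibition.

2. Run untreated pairs for 50 minutes, stimulating every 7–10 seconds. Repeat for each connection, age and recording condition, because even the equivalent layer 2/3 synapse differs by staying stable.

3. Normalise five-sweep averages to the last ten minutes to find the plateau. Growth with fewer failures and a lower ratio of mean EPSP2 to mean EPSP1 suggests increased release.

4. Hold one partner for at least 45 minutes and replace the other, testing both directions. The replacement that restarts growth identifies the likely source, so you need not assume postsynaptic polyamine washout. Limited evidence in layer 5A implicates the pyramidal cell.

5. Before layer 5A treatments, allow 30 minutes of presynaptic dialysis, then require 50–100 flat sweeps. Reject access resistance changes above 15%, which distort amplitudes.

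6. Compare groups at matched dialysis times. Report early and plateau values separately, since early ones probably better reflect intact synapses.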